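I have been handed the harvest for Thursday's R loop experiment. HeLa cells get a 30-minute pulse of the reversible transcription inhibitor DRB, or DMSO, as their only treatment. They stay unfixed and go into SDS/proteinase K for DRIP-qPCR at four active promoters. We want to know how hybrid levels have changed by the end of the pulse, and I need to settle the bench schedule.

If I hastily borrowed the camptothecin schedule, I would report restarted transcription as DRB's effect. That schedule includes 15 drug-free minutes because SDS turns trapped Top1 complexes into lasting nicks, which seem to release nearby hybrids during extraction. Does that apply here? DRB inhibits transcriptional kinases and does not trap Top1, so I have no drug-trapped complexes waiting to reseal. A washout would just let the response fade. I will aspirate at 30 minutes, lyse both sets straight away, and compare their normalized percent inputs as usual.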